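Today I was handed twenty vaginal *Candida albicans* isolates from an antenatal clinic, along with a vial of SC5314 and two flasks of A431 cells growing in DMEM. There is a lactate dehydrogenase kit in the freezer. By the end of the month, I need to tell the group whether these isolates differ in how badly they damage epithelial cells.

Above all, I must infect in serum-free, phenol red-free RPMI-1640, and suspend the yeasts in it too. Staying with DMEM would be convenient, but without serum most vaginal isolates barely filament in it, and damage needs hyphae. SC5314 would still work and falsely reassure me.

I will use 500 yeasts per 50,000 cells for 24 hours, then calculate 100 × (isolate − uninfected)/(SC5314 − uninfected). Before committing all twenty, I will try a handful, looking for hyphae, healthy uninfected wells, and repeatable enzyme release above background.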